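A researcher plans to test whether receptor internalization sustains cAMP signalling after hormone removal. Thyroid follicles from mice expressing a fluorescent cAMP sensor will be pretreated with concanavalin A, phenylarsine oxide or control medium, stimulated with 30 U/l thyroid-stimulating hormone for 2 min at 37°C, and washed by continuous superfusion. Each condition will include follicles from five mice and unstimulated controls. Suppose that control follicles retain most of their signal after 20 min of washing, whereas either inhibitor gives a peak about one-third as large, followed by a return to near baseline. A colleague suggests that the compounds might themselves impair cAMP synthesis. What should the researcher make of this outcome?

Let's imagine we conclude that internalization sustains cAMP, and later prove wrong. What did our controls miss? Unstimulated follicles show that the compounds leave the baseline alone, but a resting cell makes little cAMP, so they cannot reveal a damaged response to hormone.

Now we look at the peak. After only two minutes of stimulation, most signalling should still come from the surface. Blocking internalization alone should largely preserve that early response, yet we have lost two-thirds of it. The colleague's concern is therefore likely to be real. Concanavalin A binds and crosslinks glycoproteins, including the receptor, while phenylarsine oxide attacks neighbouring thiols in many proteins and disrupts metabolism. Their agreement offers little reassurance when both depress the initial response.

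Could we rescue the comparison by normalizing to each peak? Unfortunately, the sensor is nonlinear. Controls may sit near saturation and look steady while cAMP falls, whereas a weaker response visibly drops to baseline. Phenylarsine oxide could also progressively poison synthesis during the wash.

We should read this outcome as probable impairment of cAMP production, leaving the role of internalization unresolved. We would test both compounds with submaximal forskolin and with continuous TSH, since forskolin bypasses any receptor defect. We would also lower TSH in untreated follicles to match the small peak and see whether that signal persists. Then we would try another block, such as dynamin inhibition, and verify reduced hormone uptake. A preserved early peak followed by faster decay would support the hypothesis.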